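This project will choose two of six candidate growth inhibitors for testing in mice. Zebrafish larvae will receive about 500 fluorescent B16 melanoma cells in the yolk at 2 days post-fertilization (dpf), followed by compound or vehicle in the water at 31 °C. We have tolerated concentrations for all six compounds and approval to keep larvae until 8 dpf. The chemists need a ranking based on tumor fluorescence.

Choose the site and scoring day from a daily imaged vehicle pilot before ranking any compound. The pilot will compare yolk with perivitelline injections at 31 °C, because cells that grow elsewhere may increase, hold steady, or dwindle in yolk.

Scoring only at 8 dpf could make an effective inhibitor look useless, since control tumors may already have regressed. Expect B16 yolk burden to gain roughly two thirds by day 3, then plunge between 5 and 6 dpf. That expectation rests on one model and laboratories disagree, so our pilot must establish whether any peak occurs.

Burden B will be area × mean fluorescence, totaled across tumor sites and calibrated against injected cell numbers. We will use a site where controls grow. If they peak, we will lock that day for every arm, rank compounds by B(peak)/B(0) relative to vehicle, and report B(final)/B(peak) separately. Without a peak, ranking will use B(final)/B(0).

Any control decline will prompt a comparison of tolerated dexamethasone with vehicle. Rescue, as expected for B16, would suggest host rejection without proving it.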